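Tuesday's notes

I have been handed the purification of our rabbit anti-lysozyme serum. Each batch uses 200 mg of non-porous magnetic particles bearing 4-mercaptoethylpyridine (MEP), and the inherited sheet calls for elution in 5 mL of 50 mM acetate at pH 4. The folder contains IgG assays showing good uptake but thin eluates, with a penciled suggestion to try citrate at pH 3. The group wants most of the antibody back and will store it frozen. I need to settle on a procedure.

The citrate idea is tempting because MEP lets go by charge repulsion in acid. However, I have 40 mg/mL of particles in a closed tube, and another weak buffer may do no better, whatever its lower pH. My main levers are acetate strength and volume. At 20 mg/mL, going from 50 mM to 0.5 M should lift release from below a fifth to around three quarters, though roughly a quarter of the eluted protein may then be contaminants. Better buffering and a salt effect could both contribute.

For volume, I can estimate the released fraction as f = 1/(1 + Kc), with c in mg/mL and K near 0.017 mL/mg in 0.5 M acetate. Staying at 5 mL would give only about 60%, so I will double it.

1. I will bind and wash in 50 mM Tris-HCl, pH 8, with no added salt, since salt can weaken binding. I will skip water rinses, which might remove antibody.
2. I will make the eluent from about 0.42 M acetic acid and 0.08 M sodium acetate, then adjust it to pH 4.
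3. Other labs do not all see the same behavior, so I will first screen 0.05, 0.1, 0.25, 0.5 and 1 M acetate on normally loaded aliquots at 20 mg/mL. Adding a set at 40 mg/mL will help me fit K for each buffer.
4. I will calculate release as eluted IgG/(feed IgG − unbound IgG − wash IgG) and look for albumin by SDS-PAGE. I need the specific assay because total protein would count contaminants as recovery.
5. I will pick the weakest adequate buffer. I am wary of 1 M, which sacrifices purity and risks precipitation when our stocks thaw.
6. I will fully resuspend the batch in 10 mL, mix for ten minutes, and collect the liquid on the magnet. Since yield is our priority, I will elute twice, hoping for about nine tenths overall at 0.5 M.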